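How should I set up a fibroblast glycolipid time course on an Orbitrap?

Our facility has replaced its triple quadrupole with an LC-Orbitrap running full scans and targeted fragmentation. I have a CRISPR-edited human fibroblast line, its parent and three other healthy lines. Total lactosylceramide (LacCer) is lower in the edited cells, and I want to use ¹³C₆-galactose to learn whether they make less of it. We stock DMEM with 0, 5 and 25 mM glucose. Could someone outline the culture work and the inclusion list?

Use the 25 mM DMEM. Tracer dilution would favor the other bottles, yet both reportedly give much less labeling in fibroblasts, and changing the analyzer does not alter that. These cells burn galactose poorly and use glucose for energy, ceramide and sialic acid, so restriction probably loses more synthesis than it gains in enrichment.

1. Seed roughly 100,000 cells per well in 12-well plates. Include every healthy line, since normal synthesis rates vary.
2. On the following day, switch directly to fresh growth medium with 25 mM glucose and 2.5 mM ¹³C₆-galactose. Do not starve the cells.
3. Collect all lines at matched times, such as 8, 16, 24 and 36 hours. Extract the equivalent of 30–50 µg of protein with internal standards.
4. Build the singly charged list as unlabeled m/z + 6.0201 × n, where n is the number of labeled hexoses. Alongside the unlabeled ions, include M+6 for hexosylceramide, M+6 and M+12 for LacCer and GM3, and M+6, M+12 and M+18 for Gb3. Amino sugars take up little label and can wait.
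5. Add up labeled LacCer, GM3 and Gb3 to assess flow through LacCer synthase, because new LacCer is consumed in making the other two.
6. Verify that labeled product grows over time and that M+12 dominates labeled LacCer and GM3. Epimerization of UDP-galactose labels the glucose position too, even in this medium, so extracting only M+6 would miss upwards of two thirds of the product.

The medium advice rests on thin, qualitative evidence, its explanation is untested, and the recipe may not be optimal. Before using less glucose, try all three concentrations for 24 hours at constant tracer. Examine both labeled fraction and labeled amount per milligram of protein, and avoid prediluting the restricted samples, which will probably be faint. Unless you measure precursor enrichment, report relative incorporation rather than absolute flux.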